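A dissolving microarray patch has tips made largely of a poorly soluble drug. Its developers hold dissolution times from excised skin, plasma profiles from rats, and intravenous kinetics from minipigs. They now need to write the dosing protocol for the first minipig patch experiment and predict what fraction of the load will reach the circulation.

Follow the drug from a load L. A fraction p enters the skin, a fraction s(t) of that dissolves or detaches by removal at time t, and a fraction a of the deposit is absorbed. The absorbed dose is approximately L × p × s(t) × a.

Discounting rat delivery for poorer insertion adjusts only p. Yet s(t) can approach one within hours in soaked, excised skin and remain near zero after a day in living minipigs. Because the terms multiply, delivery then nearly vanishes however good the insertion.

It follows that t must be varied in the live species. Test 24 hours, 48 hours and longer with the final dressing. Image insertion to check p, and inspect used tips and assay residual drug to follow s(t). Take the shortest tolerated t at which tips are gone, residuals level off and plasma drug outlasts removal. Too few formulations have been examined to fix t beforehand.

Load minus residual includes losses and unabsorbed drug, making it an upper bound. With linear kinetics, the area under the plasma curve (AUC) tracks absorption, so F = (patch AUC / L) / (intravenous AUC / intravenous dose).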